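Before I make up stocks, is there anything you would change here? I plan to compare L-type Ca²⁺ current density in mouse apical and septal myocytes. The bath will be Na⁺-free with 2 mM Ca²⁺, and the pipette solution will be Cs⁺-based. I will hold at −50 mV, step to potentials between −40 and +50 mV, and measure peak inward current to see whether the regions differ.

Your solutions suit this experiment. Internal Cs⁺ causes trouble when Na⁺ channels open in a Na⁺-free bath, as they do when tetrodotoxin-sensitive Ca²⁺ current is recorded from −100 mV. It then exits through them and can conceal that small inward signal. You are holding at −50 mV, where those channels are inactivated, so that route is shut. Meanwhile, Cs⁺ usefully suppresses K⁺ currents that would contaminate your peaks. Match the solutions across regions, divide peak current by capacitance, and go ahead with the Cs⁺ pipette.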